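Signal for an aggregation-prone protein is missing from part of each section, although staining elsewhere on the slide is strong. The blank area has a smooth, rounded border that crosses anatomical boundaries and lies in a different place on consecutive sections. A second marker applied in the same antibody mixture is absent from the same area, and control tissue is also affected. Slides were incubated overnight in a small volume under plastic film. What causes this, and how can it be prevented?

The likeliest cause is an air bubble trapped under the film, which keeps the antibody mixture off the tissue. That explains the rounded border, the changing position and the loss of both markers.

Use more solution, about 150 to 200 µl per slide, and lower the film slowly from one edge. Inspect it against the light, and lift and reapply it if you see bubbles. Mix without frothing and spin the antibody briefly, especially if the diluent contains detergent. Incubate level in a sealed, humid box.

Less likely, the film is touching the section and squeezing out the liquid, or the area is drying overnight. Drying usually starts at the edges and leaves a rim of high background. For either problem, omit the film, draw a hydrophobic barrier and cover each section with 100 to 200 µl. Running a few slides this way alongside covered ones is also the quickest test.

If patches persist without film, look for bubbles on the slides during retrieval or, with paraffin sections, incomplete dewaxing, which fresh xylene should fix. A bubble in the mountant shows a sharp outline in brightfield and only needs remounting.

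You can often rescue affected slides by soaking off the coverslip and repeating both antibody steps. Use fresh sections for quantification, and never score the blank areas as free of aggregates.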